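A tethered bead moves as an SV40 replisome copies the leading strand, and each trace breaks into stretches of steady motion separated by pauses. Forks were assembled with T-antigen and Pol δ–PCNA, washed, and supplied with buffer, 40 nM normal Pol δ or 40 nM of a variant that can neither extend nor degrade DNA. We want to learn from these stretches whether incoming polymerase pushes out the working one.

A run ends spontaneously at rate k₀ or by displacement at rate k_ex·c, where c is dead polymerase concentration. Independent rates add, so at speed v, length is L ≈ v/(k₀ + k_ex·c). Constant k₀ permits only unchanged or shorter runs. However, dead polymerase may stabilize the helicase, so write k₀(c), which allows lengthening. Measure k₀(0) from washed forks, since T-antigen extends polymerase residence far beyond its solo lifetime. Replacement after dissociation adds no term, because that run has already ended. Thus shortening below buffer supports displacement, whereas equal lengthening with active and dead enzyme suggests stabilization.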